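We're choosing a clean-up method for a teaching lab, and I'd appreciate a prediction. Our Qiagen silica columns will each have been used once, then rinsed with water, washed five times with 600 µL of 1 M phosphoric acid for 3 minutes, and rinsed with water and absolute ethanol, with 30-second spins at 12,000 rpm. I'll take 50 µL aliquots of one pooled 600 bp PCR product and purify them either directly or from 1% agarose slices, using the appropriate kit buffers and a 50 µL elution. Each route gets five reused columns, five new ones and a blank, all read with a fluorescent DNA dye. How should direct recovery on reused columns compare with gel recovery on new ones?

Let's start with what the dye sees. It responds to double-stranded DNA in the eluate, whatever its origin, and barely to free nucleotides or primers. Because we load equal aliquots and elute in equal volumes, concentration is a fair measure of relative recovery.

Could the acid have ruined the membrane? Silica is vulnerable to strong alkali and hydrofluoric acid, but it tolerates dilute phosphoric acid well, and our total exposure is only 15 minutes. The rinses remove the acid, and fresh binding buffer restores the binding conditions. We are also loading perhaps a microgram or two onto a column rated for roughly ten, so we would need to lose a great deal of capacity before it became limiting. That seems unlikely after one regeneration.

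Now suppose the reused columns captured none of our product. Could old DNA give us a convincing signal anyway? It would have to survive the original elution, five acid washes and the rinses, and then emerge in hundreds of nanograms. Traces might survive and matter in a later PCR, but they would hardly move this reading. We should run the direct route's blank on a reused column, where we expect near-background fluorescence.

We should also ask whether direct clean-up retains DNA that the gel excludes. Nonspecific products would inflate its reading, but with one clean 600 bp band, that contribution is small. Meanwhile, the gel route really does lose product through excision and recovery from dissolved agarose.

So we expect direct recovery on reused columns to exceed gel recovery on new ones. As rough estimates, we might get 80 to 90% directly and 50 to 75% from gel, with reused and new columns performing similarly within each route. For a teaching lab with a single clean product, direct purification on reused columns is the sensible choice.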